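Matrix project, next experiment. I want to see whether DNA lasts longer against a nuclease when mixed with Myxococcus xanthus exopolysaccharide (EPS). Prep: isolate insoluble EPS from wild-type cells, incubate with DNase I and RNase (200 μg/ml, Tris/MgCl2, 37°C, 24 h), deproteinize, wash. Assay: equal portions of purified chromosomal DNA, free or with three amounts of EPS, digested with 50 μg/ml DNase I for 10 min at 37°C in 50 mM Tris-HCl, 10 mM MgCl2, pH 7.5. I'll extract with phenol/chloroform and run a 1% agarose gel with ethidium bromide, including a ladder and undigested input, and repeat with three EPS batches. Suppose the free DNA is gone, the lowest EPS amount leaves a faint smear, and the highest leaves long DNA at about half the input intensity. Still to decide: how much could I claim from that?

Your EPS could bring its own DNA, which would also increase with dose. However, it has already seen four times the DNase concentration for 144 times as long, nominally almost 600 times the assay exposure. Enough long DNA surviving to equal half your input is unlikely, and an extracted EPS-only lane would confirm that cheaply.

The preparation might also hinder the enzyme. Depleting 10 mM magnesium would take many milligrams of EPS per ml, and washing should remove soluble deproteinizing agents, so neither is a likely explanation. Adsorption of DNase to the insoluble material remains possible, but that would change how the DNA is protected without undoing the observation.

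Phenol/chloroform can carry EPS and bound DNA into the interphase. That loss would reduce recovery from your EPS tubes, so it cannot create the surviving band, although it could make protection look weaker.

You could claim that your EPS preparation protects added chromosomal DNA from DNase I in a dose-dependent way under these conditions, with roughly half recovered as long DNA at the highest dose. Treat that half as a semiquantitative recovery figure. Shielding by direct binding, and protection within living biofilms, would each need separate evidence.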